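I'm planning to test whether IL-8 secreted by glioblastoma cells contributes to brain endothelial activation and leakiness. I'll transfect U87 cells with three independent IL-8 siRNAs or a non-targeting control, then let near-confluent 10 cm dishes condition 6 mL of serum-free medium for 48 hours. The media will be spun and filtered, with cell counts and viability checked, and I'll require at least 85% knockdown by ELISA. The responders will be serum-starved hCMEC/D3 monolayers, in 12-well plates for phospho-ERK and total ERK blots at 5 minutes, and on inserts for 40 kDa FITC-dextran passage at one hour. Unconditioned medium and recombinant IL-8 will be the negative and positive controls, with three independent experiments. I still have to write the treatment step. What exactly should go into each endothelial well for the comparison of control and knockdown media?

A near-confluent U87 dish secreting into only 6 mL for 48 hours could plausibly reach tens to hundreds of nanograms of IL-8 per mL. Your 85% threshold tells you the proportion removed, but the endothelium responds to what is left. If control medium contained 100 ng/mL, a passing knockdown could still contain 15 ng/mL, or nearly 2 nM, which is within the range that activates its receptors. Used neat, both media might give a near-maximal response.

The knockdown also leaves VEGF and the other U87 products in place. VEGF can drive both ERK phosphorylation and leakiness, so it could hide a real IL-8 contribution. Two days of conditioning will also have consumed glucose and added lactate, which your unconditioned control does not match. Your three siRNAs, counts and viability checks deal reasonably with off-target effects and unequal cell numbers, and filtration removes debris, but none of them addresses saturation. I think a false negative with neat medium is a substantial risk, although I cannot predict the right dilution from the setup alone.

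Dilution should ease these problems together, provided it is the same for every medium. Adjusting each to equal IL-8 would erase the difference you are testing. Handling must match as well, since a medium change alone can raise phospho-ERK at five minutes.

I would first titrate control medium neat and at 1:3, 1:10, 1:30 and 1:100, choosing for each readout a dilution that gives a clear but submaximal response. Each well should then receive control or knockdown medium at that one fixed dilution in the serum-free endothelial starvation medium, warmed and equilibrated with CO2. Use 1 mL per well for the blots and, assuming 12-well inserts, 0.5 mL containing the dextran above and 1.5 mL without it below. Dilute the unconditioned medium identically, and use that as the vehicle for your positive control. Include one further condition in which diluted knockdown medium has recombinant IL-8 restored to the diluted control level, since rescue would tie the lost activity to IL-8.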